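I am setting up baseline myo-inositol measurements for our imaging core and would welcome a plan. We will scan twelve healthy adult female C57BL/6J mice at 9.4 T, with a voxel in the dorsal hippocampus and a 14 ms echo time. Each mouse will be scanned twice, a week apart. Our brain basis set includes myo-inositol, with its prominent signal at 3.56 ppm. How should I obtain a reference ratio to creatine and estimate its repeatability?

Most people would begin by fitting the standard brain basis set and reporting myo-inositol relative to creatine, and that is right for your experiment.

The assignment becomes troublesome in mouse lumbar cord. There, abundant glycine overlaps myo-inositol at 3.56 ppm, and fitted glycine rises at peak experimental autoimmune encephalomyelitis, so both compounds must be fitted and sometimes reported as a sum. Your voxel is in healthy hippocampus, where myo-inositol exceeds glycine and adding glycine does not improve the fit.

1. Position the voxel from anatomical images, using the same size and landmarks at each visit. Differences in placement would otherwise inflate the apparent variability.

2. Keep anaesthesia and body temperature consistent, shim the voxel, and record the water linewidth so that poor sessions can be recognised.

3. Acquire water-suppressed spectra at 14 ms with a fixed repetition time and number of averages. Collect an unsuppressed water scan for eddy current correction.

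4. Correct frequency and phase drift before averaging, since drift broadens the lines.

5. Fit with your usual basis set, making sure that it matches the sequence, field and echo time. Handle macromolecules and the baseline identically throughout. A window of 0.2 to 4.2 ppm is a reasonable place to begin.

6. Inspect the residuals and apply a quality rule fixed in advance. Rejecting estimates with a fit standard deviation above 15% is one serviceable choice. Record how many scans you lose.

7. Average the two ratios for each mouse, and give the mean and standard deviation across animals as your reference.

8. For repeatability, take the difference between visits for each mouse. Divide the standard deviation of those differences by the square root of two, then by the overall mean, to obtain the within-animal coefficient of variation.

Go ahead with your existing basis set, and report the result as hippocampal myo-inositol relative to creatine.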